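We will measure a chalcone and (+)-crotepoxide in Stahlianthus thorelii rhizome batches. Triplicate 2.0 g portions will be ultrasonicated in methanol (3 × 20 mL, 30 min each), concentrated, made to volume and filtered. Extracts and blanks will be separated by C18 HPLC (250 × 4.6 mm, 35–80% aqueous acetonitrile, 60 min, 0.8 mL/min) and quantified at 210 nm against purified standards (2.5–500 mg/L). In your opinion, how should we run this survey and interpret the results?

I start with the rhizome, where water content and uneven tissue affect the amount per gram. Gentle drying, fine grinding and a moisture measurement take care of that. Both compounds should dissolve well in methanol, and three extractions at 10 mL per gram should leave little behind. Analysing a fourth extract once would confirm it.

Could either turn into something else? Crotepoxide has epoxides and esters that methanol could attack, but appreciable loss generally needs acid, base or prolonged heat. Ninety minutes in a cool bath should cost little. The chalcone could photoisomerize or, if it has a 2′-hydroxyl, cyclize to a flavanone, but subdued light and mild, near-neutral conditions should keep both changes small. Neither compound is volatile, so I would concentrate below about 40 °C and redissolve fully in methanol, which also limits losses on the filter.

At the detector, 210 nm is unselective, and solvent blanks cannot reveal a coeluting plant constituent. Still, acetonitrile is suitably transparent, and an hour's gradient gives these presumably prominent constituents room to separate. I would check peak spectra in representative batches, including the chalcone's long-wavelength band.

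I would run the survey as planned, with one spike-recovery check through the whole procedure. Content in mg/g is concentration in mg/L times final volume in litres, divided by dry mass in grams. With 25 mL and 2.0 g, the standards cover about 0.03–6.25 mg/g, and richer extracts need dilution. I would read differences beyond the variation between portions as real differences in batch content.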